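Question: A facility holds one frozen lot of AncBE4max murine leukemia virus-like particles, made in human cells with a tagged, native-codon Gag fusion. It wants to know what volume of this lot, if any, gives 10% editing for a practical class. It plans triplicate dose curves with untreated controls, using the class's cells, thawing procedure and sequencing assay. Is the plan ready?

Model answer: Whenever an enzyme is encoded continuously with a carrier, the carrier's sequence may restrict how much is made. Native Gag probably acts this way on AncBE4max, giving about half the cargo obtainable with human codons. These particles may well be underloaded, which would mislead anyone treating their performance as the deaminase's limit.

The facility, though, asks only what this particular lot does. Any shortage will be the same in the aliquots tested and those handed to students, so the titration already accounts for it. Recoded particles would be a different lot and could not change the answer.

The plan is ready. Run the curves as written and select the smallest volume that reliably reaches 10%, or report that none of the tested volumes does.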